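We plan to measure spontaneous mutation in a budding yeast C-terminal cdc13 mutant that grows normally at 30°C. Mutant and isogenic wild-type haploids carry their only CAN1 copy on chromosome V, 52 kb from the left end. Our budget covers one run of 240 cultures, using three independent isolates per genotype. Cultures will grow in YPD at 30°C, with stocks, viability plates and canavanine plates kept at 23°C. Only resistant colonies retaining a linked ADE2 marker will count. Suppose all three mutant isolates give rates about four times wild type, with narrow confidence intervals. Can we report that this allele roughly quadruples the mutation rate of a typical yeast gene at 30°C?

The claim requires both that the fourfold increase reflects mutations arising at 30°C and that this copy of CAN1 represents a typical gene.

Consider the measurement first. Three concordant isolates make a stray background mutator unlikely. Canavanine allows some residual growth, so an unrecognised cold sensitivity could generate mutations on the 23°C plates. However, these would add a roughly Poisson component to the counts, which is distinguishable in a large fluctuation test from the jackpots produced in culture. Loss of the chromosome arm also confers resistance, but requiring ADE2 should remove most such events, assuming the marker is placed to be lost with CAN1.

That filter does not remove point mutations caused by a nearby telomere. Cdc13 protects chromosome ends, and when protection fails, resection can expose tens of kilobases of single-stranded DNA. This DNA is vulnerable to base damage and error-prone resynthesis. A cell can therefore recover with an intact chromosome, a functional ADE2 and a mutated CAN1.

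A distance of 52 kb should make such exposure rare, and normal growth argues against frequent uncapping, but rare events could suffice. With a baseline near 2 × 10⁻⁷ per division, quadrupling requires only 6 × 10⁻⁷ more. If, for illustration, an exposed CAN1 mutated once in a thousand episodes, exposure in 0.06% of divisions would explain the whole increase without visibly affecting growth. Whether this allele does so is unknown, but most yeast genes lie much farther from a telomere, and narrow confidence intervals cannot separate a local effect from a general one.

The proposed claim therefore carries a real risk of mistaking telomere-proximal mutagenesis for a genome-wide increase. The single run should be divided between the present strains and matched strains with their only CAN1 far from any telomere, giving 20 cultures per isolate, genotype and position. Without that comparison, the result supports a fourfold increase only at this location.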